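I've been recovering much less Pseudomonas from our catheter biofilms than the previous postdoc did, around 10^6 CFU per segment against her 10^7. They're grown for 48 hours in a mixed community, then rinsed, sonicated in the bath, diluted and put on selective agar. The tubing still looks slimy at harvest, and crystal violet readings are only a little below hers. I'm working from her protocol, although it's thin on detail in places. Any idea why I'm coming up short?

My best bet is that the biofilm is there but you aren't getting it off the tubing and broken up, since a clump counts as one colony. In order, I'd consider these causes:

1. Detachment is incomplete. Baths vary greatly with position, water level and load. Split the segments lengthwise, submerge them in 1 to 2 mL PBS, vortex for 30 to 60 seconds, sonicate for 5 minutes in a degassed bath, and vortex again. Keep the water cool and dilute immediately, before clumps settle.
2. The selective agar is suppressing stressed cells. Check that your recipe and supplements match hers, use fresh plates, and read again at 48 hours. If it's LB with triclosan, half an hour in PBS can leave P. aeruginosa viable but less able to form colonies on it. Biofilm cells may differ, so try LB broth in place of PBS throughout, or plate on Vogel-Bonner minimal agar without triclosan.
3. Pseudomonas makes up less of your community. Crystal violet stains all species and the matrix, so it could hide this. Restart from frozen stocks and check the inoculum ratio by plating.

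To separate these in one run, stain a sonicated segment beside unsonicated and sterile ones, and scrape and plate another after sonication. Heavy residual stain or a large second yield means poor detachment. Also plate a sonicated Pseudomonas-only biofilm on selective agar and LB, using your usual buffer and timing, where a large gap implicates the medium or its pairing with the buffer. If both checks are fine, look at the community.

If the bath proves too weak, switch to scraping followed by vortexing with glass beads. It's also worth asking her which diluent she used and whether she vortexed, scraped or flushed the lumen, as those steps often go unwritten.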